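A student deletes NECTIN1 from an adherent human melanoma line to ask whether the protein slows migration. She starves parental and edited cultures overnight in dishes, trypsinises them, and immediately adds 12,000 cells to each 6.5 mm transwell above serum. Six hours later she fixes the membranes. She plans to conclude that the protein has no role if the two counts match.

**Why might the counts match even if NECTIN1 restrains migration?**

Freshly separated, sparse parental cells lack junctions, so they can cross as freely as knockouts.

**What should she change?**

She should seed about 40,000 cells per insert and starve them there for 12 hours, with medium lacking serum, insulin and IGF1 on both sides. She should then move the undisturbed inserts over 10% serum.

**What must she see before believing a negative result?**

Viable parental cells must show junctions, such as α-catenin staining at their borders, when the gradient starts.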